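Bovine kidney fucosidase can contain about 0.2% glucosaminidase. Overnight, that trace is probably enough to uncap a sugar chain and let another enzyme in the digest trim it. The peak disappears, and the analyst records fucose in a chain that has none. What I take from this reading is that a minor companion can produce exactly the result expected of the main ingredient, so nobody questions it.

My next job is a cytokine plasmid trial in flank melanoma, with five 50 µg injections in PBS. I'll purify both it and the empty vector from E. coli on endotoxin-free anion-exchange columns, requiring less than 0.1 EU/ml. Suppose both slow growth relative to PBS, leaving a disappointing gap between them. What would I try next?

I'd be tempted to order a CpG-depleted backbone. But then I'd be reasoning like that analyst, explaining a preparation's behavior by its label and forgetting its source. For fucosidase read plasmid, for kidney read E. coli, and for the vanished peak read slower growth. A stimulant in both tubes could mask the cytokine's contribution, and I might abandon a good construct.

The comparison fails in one useful place. The analyst has a named suspect to assay, and I don't. Empty kit vector can delay tumors while testing negative for endotoxin, and Triton X-114 extraction leaves it with little activity. That suggests an unidentified contaminant, though the support is slim.

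So I'll repurify before touching the CpGs. Both plasmids get three rounds with 0.03 volumes of equilibrated detergent: ice for 15 minutes, 37°C for ten, spin at room temperature, keep the upper phase. After precipitation, I'll compare growth under PBS, kit-only vector and extracted vector from the same batch. Only if the delay persists will I pursue sensing of the DNA itself.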